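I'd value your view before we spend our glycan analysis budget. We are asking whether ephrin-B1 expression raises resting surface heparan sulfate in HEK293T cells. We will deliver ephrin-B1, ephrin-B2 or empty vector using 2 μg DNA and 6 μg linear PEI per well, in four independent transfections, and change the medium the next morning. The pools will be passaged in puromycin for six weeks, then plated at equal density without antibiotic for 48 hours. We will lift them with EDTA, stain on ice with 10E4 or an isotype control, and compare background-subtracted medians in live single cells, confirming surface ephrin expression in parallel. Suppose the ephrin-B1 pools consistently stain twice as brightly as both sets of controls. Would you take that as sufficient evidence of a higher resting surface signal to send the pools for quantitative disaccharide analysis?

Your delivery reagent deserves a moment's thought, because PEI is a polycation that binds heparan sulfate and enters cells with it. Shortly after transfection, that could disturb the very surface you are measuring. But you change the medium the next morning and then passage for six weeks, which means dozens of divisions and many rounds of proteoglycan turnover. That interval is what protects you. Equal doses alone would not, since one protein could change how cells respond to PEI, but by the time you stain, the reagent will have been diluted away and the surface rebuilt many times.

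Selection could leave one pool dominated by unusually bright clones, but chance would hardly favour ephrin-B1 in four independent transfections. The ephrin-B2 pools argue against a general effect of overproducing a membrane protein, and equal plating without puromycin limits differences in crowding and drug stress. EDTA spares the core proteins, ice limits internalisation, and your gates and isotype deal with dead cells, doublets and nonspecific binding.

Binding of 10E4 depends on sulfation and accessibility as well as amount, so twice the signal need not mean twice the heparan sulfate. Amount and composition are what the disaccharide analysis will measure. I would accept a consistent twofold difference as good evidence of a higher resting surface signal, and send the ephrin-B1 pools with both sets of controls.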